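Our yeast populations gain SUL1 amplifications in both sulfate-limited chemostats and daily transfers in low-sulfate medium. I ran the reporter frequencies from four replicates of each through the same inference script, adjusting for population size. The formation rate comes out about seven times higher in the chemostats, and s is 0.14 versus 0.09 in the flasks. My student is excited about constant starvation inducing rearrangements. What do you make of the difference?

I wouldn't read it as induction yet. The fitted rate mostly reflects when the sweep appears, and at s = 0.14, a head start of just 14 generations mimics a sevenfold increase.

My first suspect is using one model for both regimes. With s near 0.1, a Wright-Fisher model can inflate chemostat rates severalfold while fitting well and getting s right, which could explain much of your gap. Adjusting population size doesn't fix that or capture flask cycles, where selection may act mainly as sulfate runs out. The bias in your setup is uncertain, so simulate both explicitly with one formation rate, including bottlenecks, nutrient-limited growth and chemostat startup, and see whether your script invents a difference. If so, refit each with its own model. Also check generation counts (Dt/ln 2 versus log2 of each dilution), measure amplifications in the inocula, and confirm reporter calls by ddPCR.

If the gap survives, have your student spike marked amplification cells into both regimes at low frequency to calibrate their rise, then measure formation independently before claiming induction.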